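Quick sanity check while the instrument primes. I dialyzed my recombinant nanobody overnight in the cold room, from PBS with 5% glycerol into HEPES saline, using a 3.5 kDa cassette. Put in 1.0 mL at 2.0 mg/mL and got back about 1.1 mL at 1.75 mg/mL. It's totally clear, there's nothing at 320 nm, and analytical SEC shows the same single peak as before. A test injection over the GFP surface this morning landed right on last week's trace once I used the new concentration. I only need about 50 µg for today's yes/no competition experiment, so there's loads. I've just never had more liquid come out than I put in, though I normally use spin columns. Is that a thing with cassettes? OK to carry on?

Yes, that's normal with cassettes, and you're fine to carry on. The glycerol inside draws water in osmotically before it has time to diffuse out, so a 10% volume gain is unremarkable.

You put in 2.0 mg and recovered about 1.93 mg, or 96%, and your SEC and test injection show that the nanobody is behaving as before. Use 1.75 mg/mL for your dilutions, which makes today's 50 µg about 29 µL.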